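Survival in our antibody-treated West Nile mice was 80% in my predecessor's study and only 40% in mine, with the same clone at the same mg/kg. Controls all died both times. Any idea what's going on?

My best bet is that your challenge is effectively stronger, or your treatment effectively later. Controls that all die can hide either, and West Nile antibodies lose much of their benefit once virus reaches the brain. Check group sizes first, though: 8/10 versus 4/10 is compatible with chance (Fisher's p is about 0.17).

If the difference is real, I'd consider these in order:

- The challenge or timing changed. Compare stock, passage, route and treatment day, back-titrate your inoculum, and match the original conditions.
- The antibody is less active. A new lot or repeated thawing can change potency at the same mg/kg. Recheck concentration, aggregation and isotype, and replace it if it neutralizes poorly.
- The mice or endpoints differ. Younger animals are more susceptible, and stricter euthanasia criteria can remove treated mice that would have recovered. Match age, sex and supplier, and rescore the old records using your criteria.
- You followed the mice for longer. A single antibody dose sometimes only delays disease, so a shorter study can miss late deaths. This varies between models and may not apply to West Nile, so check by comparing survival at the same day after infection.

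The quickest clue is to overlay the control survival curves. Earlier deaths in yours point to the challenge, mice or endpoints, while matching curves point to the antibody, its delivery or follow-up length. Then run both lots side by side in a neutralization assay, and check any saved serum for antibody, since intraperitoneal injections sometimes miss.

If nothing turns up, compare old and fresh antibody in one small study, including a threefold higher dose.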